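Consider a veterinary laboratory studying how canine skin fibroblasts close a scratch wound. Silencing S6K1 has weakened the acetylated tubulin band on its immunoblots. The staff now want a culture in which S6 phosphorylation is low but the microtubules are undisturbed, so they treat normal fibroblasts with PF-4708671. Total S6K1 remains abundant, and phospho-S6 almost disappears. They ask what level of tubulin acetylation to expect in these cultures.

A quick answer of "unchanged, because the protein is still there" overlooks the form that the protein takes. PF-4708671 stops catalysis while increasing phosphorylation of S6K1 at Thr389. Stress that suppresses mTORC1 decreases both. Acetylation is thought to depend on dephosphorylated, cytoplasmic S6K1, so expect the drug to reduce it, much as silencing does.

Support for this is limited, and it must be checked in dog cells. First tabulate each treatment's effects on the kinase's quantity, activity, phosphorylation and location. Then vary the dose at roughly three hours and the exposure at roughly 10 µM, alongside vehicle and stressed cultures. Using antibodies validated for dog, measure phospho-Thr389, phospho-S6 and acetylated tubulin, each against its total protein. Divide each treated ratio by its vehicle ratio. The predicted values are above one for Thr389 and below one for the other two.

Compare these with silencing and re-expression, allowing for S6K2 compensation. A decline would not prove that catalysis is required, because the compound alters two properties of the kinase together and may have other targets.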